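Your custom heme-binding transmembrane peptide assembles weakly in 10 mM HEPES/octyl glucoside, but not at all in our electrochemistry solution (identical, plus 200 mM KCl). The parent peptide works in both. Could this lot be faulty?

It could be, but more likely the variant assembles only marginally and the salt tips it over the edge. The parent may be weakened too, with enough affinity to spare that you don't see it. I'd consider these causes, in order:

- KCl may screen electrostatic contacts between helices or with the heme propionates. Try two to four times more peptide at the same detergent concentration, or less salt.
- Salt encourages free heme to aggregate, which a weak binder competes with poorly. Add fresh hemin from DMSO in small portions, and add KCl last.
- Salt lowers octyl glucoside's critical micelle concentration, normally 20 to 25 mM. If you work near that, the extra micelles dilute the peptide, so reduce detergent in 2 mM steps, stopping before any haze appears.
- The lot may contain less usable peptide than you expect through incomplete dissolution, low net content or synthesis impurities. Check the stock by A280 if it contains Trp or Tyr. Also check the final pH, since residual TFA can overwhelm 10 mM HEPES and protonate histidine ligands.

The quickest test is to assemble both peptides without salt, then add KCl to 25, 50, 100 and 200 mM, following the Soret band alongside a heme-only control. Spin the samples and rescan. Gradual loss with the peptide still soluble suggests weakened binding, while peptide in the pellet means poor solubility, which calls for more detergent. If the complex survives only when salt goes in last, heme aggregation is the likely culprit, and you have your fix.

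For the electrochemistry, 50 mM KCl is often enough, particularly for potentiometric titrations or slow scans. Run the parent under the same conditions. If you need 200 mM, try dodecyl maltoside at about 1 mM.

If the concentration comes out low, or an earlier lot worked in this same solution, send us the lot number and spectra so we can review the HPLC and mass data before you order more.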